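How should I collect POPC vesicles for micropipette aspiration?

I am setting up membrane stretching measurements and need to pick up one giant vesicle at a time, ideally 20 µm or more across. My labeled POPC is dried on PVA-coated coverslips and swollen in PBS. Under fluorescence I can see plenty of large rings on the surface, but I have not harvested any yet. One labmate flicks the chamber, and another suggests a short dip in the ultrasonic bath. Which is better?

I would use neither. In a buffer as salty as PBS, those rings are probably crowded domes still joined to the PVA, which you can check by focusing upward from the film. Flicking frees single spheres in low salt, but here it dislodges whole bunches. Ultrasound leaves smaller vesicles with internal tubules and attached debris.

Start again with a thin, even deposit of about 1.3 µg/cm², such as 5 µl of 1 mg/ml lipid across a 22 mm circle, to give each vesicle room. After at least two hours under vacuum, swell it for about an hour in 1 ml of PBS. Keeping the chamber still, slowly draw up and expel 200 µl just above the film. Transfer with a cut tip onto glass treated with 3 mg/ml beta-casein for five minutes, and judge the vesicles there. If bunches remain, lower the load.

That load is a starting value from qualitative work with DOPC. For POPC, count single, clustered and damaged vesicles from a tapped chamber and a pipetted one prepared together.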